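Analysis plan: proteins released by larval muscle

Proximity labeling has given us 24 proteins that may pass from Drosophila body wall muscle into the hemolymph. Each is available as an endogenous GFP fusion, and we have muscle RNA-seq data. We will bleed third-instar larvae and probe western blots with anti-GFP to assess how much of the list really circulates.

A band arises only when a fusion folds, is secreted, keeps its tag and rises above antibody background. Half or more of true circulating proteins can fail along the way, a loss that one abundant control would conceal.

We will therefore blot eight established hemolymph proteins with comparable endogenous tags, spanning the candidates' abundance, size and processing. All lines will be handled identically. Detection requires a reproducible band of the predicted size, absent from untagged larvae and exceeding the leakage seen with intracellular GFP.

Sensitivity will be s = controls detected/8, reported with a 95% Wilson interval, and the false-negative rate will be 1 − s. If no control appears, we will troubleshoot first.

Our primary comparison is the candidate count against 24 × s, the yield expected if all circulate. A similar count is compatible with an accurate list. A large shortfall suggests false candidates or easier controls.

Undetected candidates will remain inconclusive even when highly expressed. Limited evidence suggests transcript levels predict misses poorly, which we will check by comparing detected and undetected lines with a Mann–Whitney test.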